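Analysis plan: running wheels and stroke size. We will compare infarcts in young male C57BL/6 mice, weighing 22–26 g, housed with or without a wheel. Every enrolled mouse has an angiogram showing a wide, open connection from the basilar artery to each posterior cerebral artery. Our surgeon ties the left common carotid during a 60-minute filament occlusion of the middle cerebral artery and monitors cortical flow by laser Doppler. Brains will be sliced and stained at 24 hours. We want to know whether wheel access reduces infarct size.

The usual approach closes the common carotid to deepen ischemia, and its flaw is that it can also starve the posterior cerebral artery (PCA). About half of C57BL/6 mice lack the basilar connection, so their PCA depends on carotid flow. Closure can then infarct the hippocampus and thalamus and roughly double the lesion. Such mice call for an open carotid, a temporary pterygopalatine tie and a short filament coating.

Our angiograms show that every enrolled mouse has the connection. The basilar artery can supply the PCA while the carotid is closed, so we will operate as usual.

1. We will randomize the order of surgery and conceal housing from the surgeon and the person tracing the sections.
2. Under anesthesia, with analgesia and temperature control, we will record baseline Doppler flow.
3. We will place a releasable tie on the common carotid, ligate the external carotid twice and divide it between the ligatures.
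4. We will insert a 0.23 mm filament through the stump. Its coating will be 1.5 mm long, since a long coating can obstruct the PCA itself.
5. We will advance it until flow falls sharply and secure it. If the fall does not exceed 80%, we will check its position.
6. After 60 minutes, we will withdraw it, close the stump and release the carotid.
7. At 24 hours, we will calculate edema-corrected infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.
8. We will report the difference between housing groups with its confidence interval, using group sizes set from our own pilot.

Evidence on carotid closure and posterior injury is mixed across laboratories, and Doppler over the middle cerebral territory cannot reveal that injury. We will therefore inspect the hippocampus and thalamus during routine sectioning. Nothing in this cohort's anatomy calls for changing the operation.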